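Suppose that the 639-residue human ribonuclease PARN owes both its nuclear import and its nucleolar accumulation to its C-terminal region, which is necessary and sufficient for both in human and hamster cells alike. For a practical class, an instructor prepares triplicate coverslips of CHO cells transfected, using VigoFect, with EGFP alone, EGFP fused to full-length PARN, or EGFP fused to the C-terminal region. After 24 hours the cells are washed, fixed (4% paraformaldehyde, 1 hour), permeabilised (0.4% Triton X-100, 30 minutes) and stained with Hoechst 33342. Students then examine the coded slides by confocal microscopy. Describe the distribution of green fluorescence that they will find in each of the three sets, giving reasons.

The distribution depends on each protein's size and targeting signals. EGFP, at about 27 kDa, has no localisation signal and diffuses through nuclear pores. The full-length fusion, at roughly 100 kDa, needs active import, which the C-terminal region supplies along with nucleolar retention. Since that region is sufficient in hamster cells, it should also take EGFP to the same destinations without the rest of PARN.

Tagging and overexpression could distort this pattern. To abolish it, however, EGFP would have to mask the targeting region, or excess protein would have to overwhelm nucleolar binding in nearly every cell. A separately folding tag is unlikely to do the former, and transient transfection gives a wide range of expression. The brightest cells may show extra nucleoplasmic signal, while moderate expressers should remain informative.

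Processing could also move or remove protein. Triton extracts soluble EGFP from unfixed cells, but an hour in paraformaldehyde crosslinks it in place beforehand, with some dimming. The preceding wash leaves membranes intact. VigoFect may stress some cells, but is unlikely to disrupt nucleoli throughout the culture, and Hoechst is added too late to affect nucleolar activity.

Students should therefore find EGFP alone spread through the cytoplasm and nucleus, with no nucleolar enrichment and often dimmer nucleoli. Both the full-length and C-terminal fusions should be predominantly nuclear, with bright nucleoli corresponding to Hoechst-poor areas, weaker nucleoplasmic fluorescence and little in the cytoplasm. Every set will include untransfected cells showing only blue nuclei. The coded EGFP slides should be easy to identify, whereas the two fusion sets may be indistinguishable because they share the same targeting region.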